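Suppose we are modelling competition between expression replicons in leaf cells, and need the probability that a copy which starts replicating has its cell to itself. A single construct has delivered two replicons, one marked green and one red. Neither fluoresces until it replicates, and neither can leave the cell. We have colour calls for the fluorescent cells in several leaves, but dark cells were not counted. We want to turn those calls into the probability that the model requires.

When founders arise independently and follow a Poisson distribution, a cell's red status says nothing about its green status. Red-positive cells are therefore a fair sample for measuring how often green fails to appear.

Let the colour means be λg and λr, and the green-only, red-only and double counts be G, R and B. The probability of no green founder is exp(−λg), which we estimate by R/(R + B). Rearranging gives λg = ln(1 + B/R). By symmetry, λr = ln(1 + B/G). The total is λ = λg + λr, with green share p = λg/λ.

Only when p = 0.5 does this reduce to λ = 4 artanh(f), where f = B/(G + R + B). A common construct does not guarantee that condition, since copies that arrive together need not start equally often. Imbalance depletes doubles, so f cannot fix λ, and assuming equality can roughly halve it.

A founder's companions are also Poisson with mean λ, so the required probability is exp(−λ), counting detectable lineages only. Mistaking λ = 2 for 1 would inflate it from 14% to 37%.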